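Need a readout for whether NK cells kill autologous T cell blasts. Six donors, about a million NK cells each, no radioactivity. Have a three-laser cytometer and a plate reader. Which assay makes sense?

I'd use a flow killing assay, which needs few cells and separates target death from NK death.

Make blasts with PHA or CD3/CD28 stimulation for three to four days, removing any beads. Activate the NK cells overnight in 10 ng/mL IL-15, since resting cells kill autologous blasts poorly. Label the blasts with CellTrace Violet and plate 10,000 per round-bottom well at NK-to-target ratios of 10, 5, 2.5 and 1.25 to one. Duplicates use 375,000 NK cells per donor, leaving room for overnight losses and controls.

After four hours, stain with a viability dye and add counting beads just before acquisition. Report the percentage loss of live targets relative to targets-only wells, because dead cells can disintegrate and escape counting. Include labelled K562 as a positive control, and start with blasts above about 90% viability so that background doesn't swamp modest killing. An HLA class I blocking condition can reveal killing held back by self recognition, ideally using F(ab')2 or IgM to avoid CD16 engagement.

Calcein release on a fluorescence plate reader is quicker if cytometer time is scarce, but primary blasts can leak enough dye to hide a small effect. Skip LDH, since both cell types release it. Plan to start the blasts first and freeze spare PBMCs for NK isolation, so both are ready together.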